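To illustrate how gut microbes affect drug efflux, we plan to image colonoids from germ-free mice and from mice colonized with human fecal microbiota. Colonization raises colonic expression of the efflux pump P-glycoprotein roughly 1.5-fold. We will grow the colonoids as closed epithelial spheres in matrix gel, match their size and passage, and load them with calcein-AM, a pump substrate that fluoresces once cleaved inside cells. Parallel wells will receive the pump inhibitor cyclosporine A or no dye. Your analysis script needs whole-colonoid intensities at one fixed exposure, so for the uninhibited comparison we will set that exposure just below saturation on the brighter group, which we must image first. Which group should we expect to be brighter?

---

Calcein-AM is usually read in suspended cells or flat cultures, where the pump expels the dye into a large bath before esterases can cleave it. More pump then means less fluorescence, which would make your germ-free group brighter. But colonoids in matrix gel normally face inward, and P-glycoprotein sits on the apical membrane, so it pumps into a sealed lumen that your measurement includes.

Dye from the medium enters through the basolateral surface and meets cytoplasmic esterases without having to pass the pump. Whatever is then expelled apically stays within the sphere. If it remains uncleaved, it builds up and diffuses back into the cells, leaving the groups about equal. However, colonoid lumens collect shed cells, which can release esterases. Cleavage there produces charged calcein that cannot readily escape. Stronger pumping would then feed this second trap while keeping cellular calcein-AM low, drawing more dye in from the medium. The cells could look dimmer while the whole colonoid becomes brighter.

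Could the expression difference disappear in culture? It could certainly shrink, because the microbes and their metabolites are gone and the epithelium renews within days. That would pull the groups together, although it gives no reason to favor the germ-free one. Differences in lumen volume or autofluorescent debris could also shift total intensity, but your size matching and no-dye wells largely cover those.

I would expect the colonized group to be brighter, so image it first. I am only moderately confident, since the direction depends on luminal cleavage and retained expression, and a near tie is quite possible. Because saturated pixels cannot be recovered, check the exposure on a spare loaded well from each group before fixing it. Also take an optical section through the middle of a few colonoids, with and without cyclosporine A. A shift from lumen to wall would indicate that the pump is working, but would it explain a difference between groups? The signal also depends on cleavage, and I have been assuming that colonization leaves that step alone. Microbes that change the expression of a pump could change esterases too, and faster cleavage would trap more dye whatever the pump was doing.

The set-up cannot tell me whether that happens. It takes experimental knowledge to know that colonization can induce intestinal carboxylesterases strongly, and the evidence that this brightens cultured colonoids is thin. Comparing hydrolysis rates in lysates, per unit protein, would reveal whether your cultures differ. Cyclosporine cannot settle it, because the size of its effect also depends on how quickly cleavage competes with pumping.

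So image the colonized group first, with moderate confidence that it will be brighter, after previewing a spare well from each group. Report the result only as a brightness difference, since it cannot show which group has more efflux.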